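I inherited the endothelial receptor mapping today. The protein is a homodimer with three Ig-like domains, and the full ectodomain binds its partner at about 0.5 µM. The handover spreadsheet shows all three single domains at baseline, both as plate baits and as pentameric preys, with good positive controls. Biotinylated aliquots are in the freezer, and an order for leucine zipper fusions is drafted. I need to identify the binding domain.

I'll hold that order. Those wells only tell me that the plate detected nothing, and one domain might still bind normally by surface plasmon resonance. So all three go on a streptavidin chip, equimolar with the full ectodomain and a tag-only reference. I'll flow monomeric partner, straight from gel filtration, at 0.05 to 5 µM. If one saturates specifically with roughly intact affinity, I have the main site, though pairing could still be involved. Recovery isn't guaranteed. Should all three fail again, I'll examine folding and oligomeric state before trying zippers or neighbouring pairs.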